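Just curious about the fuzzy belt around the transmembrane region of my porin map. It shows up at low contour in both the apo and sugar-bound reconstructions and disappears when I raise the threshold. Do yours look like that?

That belt is normal for membrane protein maps. It's almost certainly the detergent micelle, or the amphipol or nanodisc if you used one, covering the porin's hydrophobic surface. Those molecules sit differently on every particle, so they average into weak, smooth density that vanishes before the protein does as you raise the threshold. Seeing it in both the apo and sugar-bound maps is just what you'd expect.

Leave it unmodelled, and keep your refinement mask soft and generous enough to avoid cutting sharply through it. For figures, a transparent, low-pass filtered belt shows nicely where the membrane would lie.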